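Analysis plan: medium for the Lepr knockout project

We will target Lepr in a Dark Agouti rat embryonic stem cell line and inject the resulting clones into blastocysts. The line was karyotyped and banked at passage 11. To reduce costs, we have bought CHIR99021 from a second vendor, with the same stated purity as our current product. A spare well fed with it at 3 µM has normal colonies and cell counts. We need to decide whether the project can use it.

The primary outcome will be the fraction of euploid metaphases. Cell counts cannot settle the question, because changing CHIR99021 supplier can double aneuploidy or worse within about three passages while rat ES cells grow normally. How often products differ is unknown, so we will test ours directly.

The working stock will stay in the current product throughout. One banked vial will be divided between media differing only in inhibitor source. After at least three passages of about 48 hours each, a blinded scorer will examine 55 G-banded metaphases per culture and list chromosome gains and losses.

We will report the drop in euploid fraction, p_old − p_new, with a 95% margin of 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where n counts metaphases.

For this project, adoption requires at least 70% euploidy and an upper confidence limit for the drop below 20 percentage points. An inconclusive result will prompt further scoring. Failure will mean continuing with the current product and unexposed cells. Every karyotype will carry the supplier and lot, and clones will be karyotyped again before injection.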